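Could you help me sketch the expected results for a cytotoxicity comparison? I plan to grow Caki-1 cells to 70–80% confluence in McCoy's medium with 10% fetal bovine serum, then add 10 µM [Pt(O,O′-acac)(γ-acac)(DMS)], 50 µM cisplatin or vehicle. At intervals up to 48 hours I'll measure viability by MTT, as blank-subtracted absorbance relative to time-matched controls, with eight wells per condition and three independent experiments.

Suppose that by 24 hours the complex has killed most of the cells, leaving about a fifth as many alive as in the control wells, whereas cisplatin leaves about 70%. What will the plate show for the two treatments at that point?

MTT measures the reducing activity in each well, so absorbance follows the number of living cells provided that the activity per cell stays similar and nothing else reduces the dye.

Direct chemical interference is one possibility, since the complex carries a sulfur ligand. However, dimethyl sulfide is a thioether and lacks the ready reducing activity of a thiol. The complex is also present at only 10 µM, against roughly 1 mM MTT in a typical assay, so it is unlikely to generate appreciable formazan.

Altered metabolism among survivors is more plausible. Mitochondrial injury from the complex could lower the signal per cell, while cisplatin-arrested cells can enlarge and reduce more dye. Even so, a 20% change per cell would move the readings only to about 16% and 84%, respectively. Erasing the difference would require survivors of the complex to be 3.5 times as active as survivors of cisplatin, which nothing here suggests.

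Control density also matters, because cultures starting at 70–80% confluence will be near confluence a day later. Crowding or excessive formazan could flatten the control signal and make both treatments look somewhat weaker. With an MTT incubation that keeps absorbance in the linear range, this should be modest at 24 hours and would leave the ranking intact.

The plate should therefore show about 20% of the control absorbance for the complex and about 70% for cisplatin. If the blank-subtracted vehicle wells read 1.0, the treated wells should read roughly 0.2 and 0.7. After solubilisation, controls will be deep purple, cisplatin wells somewhat lighter, and wells given the complex distinctly pale. The complex will correctly appear much more cytotoxic at 24 hours, despite its fivefold lower concentration.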